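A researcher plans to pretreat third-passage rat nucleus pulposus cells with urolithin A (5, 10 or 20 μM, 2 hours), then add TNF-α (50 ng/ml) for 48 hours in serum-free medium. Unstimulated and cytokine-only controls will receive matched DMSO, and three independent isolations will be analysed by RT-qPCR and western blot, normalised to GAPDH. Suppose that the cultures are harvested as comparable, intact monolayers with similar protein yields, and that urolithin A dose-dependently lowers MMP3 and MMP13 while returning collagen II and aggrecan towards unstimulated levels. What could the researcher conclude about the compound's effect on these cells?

My first question is whether the lower MMP levels could simply reflect sick or missing cells, since 48 hours of TNF-α without serum is stressful and urolithin A could add to that. Toxicity would have to be substantial to explain the pattern, though, and the monolayers are intact with similar protein yields. Collagen II and aggrecan also rise while the MMPs fall, which a general shutdown of expression would not produce.

I also wonder about GAPDH, because both inflammation and a compound acting on mitochondria can shift glycolysis. But a changing denominator would move all the normalised targets in the same direction. It might alter the effect sizes somewhat, but it cannot create these opposing changes. Matched DMSO covers the solvent, and all groups share the same passage and serum withdrawal.

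I would conclude that urolithin A pretreatment, over 5–20 μM, dose-dependently counteracts the TNF-α-induced catabolic shift in cultured rat nucleus pulposus cells, lowering MMP3 and MMP13 expression and preserving collagen II and aggrecan expression. That is a sound protective effect at the transcript and protein levels. The experiment does not identify the pathway or measure enzyme activity and matrix deposition directly, and because the compound is given first, it demonstrates prevention rather than reversal of established damage.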